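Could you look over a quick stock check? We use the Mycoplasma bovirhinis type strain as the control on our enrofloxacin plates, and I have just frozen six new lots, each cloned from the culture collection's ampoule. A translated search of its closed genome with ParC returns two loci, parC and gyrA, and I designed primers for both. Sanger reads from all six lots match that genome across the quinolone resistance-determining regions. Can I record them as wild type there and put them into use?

Yes, you can take those reads at face value. A wild-type parC result misleads when an isolate also carries the divergent homolog parC′, as Japanese field isolates commonly do, because a Ser80 substitution there escapes type-strain primers. Your lots are clones of the type strain itself, and its closed genome shows only the two genes you amplified. There is no further copy to read, so you need no third reaction.

Finish the check in the ordinary way. Make sure the traces have clear single peaks across GyrA codons 70–90 and ParC codons 67–87, in E. coli numbering, and that the no-template controls were blank. Translate with genetic code 4 so that TGA is read as tryptophan. Then record each lot as matching the reference in both regions, and file the traces with its passage number.

When you first use each lot, confirm that its enrofloxacin minimum inhibitory concentration falls within your laboratory's established range, just as you would for any new control stock.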